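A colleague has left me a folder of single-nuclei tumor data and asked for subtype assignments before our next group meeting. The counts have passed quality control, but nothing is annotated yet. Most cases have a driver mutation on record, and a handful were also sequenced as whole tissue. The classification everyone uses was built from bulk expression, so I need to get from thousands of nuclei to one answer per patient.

What would adding all the nuclei give me? It would reflect whichever cells sat in that fragment and survived extraction, whereas bulk weights cells by their RNA content. A preparation full of normal nuclei might land beside reference tumors that merely share those normal cells.

So annotation comes first. I'll find the neoplastic nuclei from markers and inferred copy-number changes and total their unintegrated raw counts per tumor. That is the profile I'll rely on. Some subtypes are more vascular than others, but that alone is no reason to keep endothelium, since the tumor cells can still carry the distinction. I would worry if stromal or immune genes largely defined the classes.

Then I need comparable scales. I'll quantile-normalize to the logged reference, estimate each gene's average deviation from its genotype-based expectation, and subtract it. With the reference's variable genes and centering, I can project onto its existing map and borrow the neighbors' labels.

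Not every lab finds this works better, so I'll run all-nuclei totals alongside and test both on the paired cases. Wherever the calls split, I'll look at which normal cells were abundant.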